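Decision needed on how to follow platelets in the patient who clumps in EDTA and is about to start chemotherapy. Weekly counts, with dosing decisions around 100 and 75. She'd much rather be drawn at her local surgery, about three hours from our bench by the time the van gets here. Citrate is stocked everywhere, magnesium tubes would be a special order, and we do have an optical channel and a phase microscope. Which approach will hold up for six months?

Order the magnesium sulfate tubes and let her be drawn locally, provided they pass a trial in the van. Citrate counts often drift down within three hours, which could needlessly delay treatment.

1. Before chemotherapy, draw magnesium, citrate and EDTA on site. Count immediately and at three and five hours, with films. Send a second magnesium tube on the van route, since road vibration may cause clumping. Accept magnesium if both tubes stay clump free and within about 10% of baseline.
2. Send the surgery 30 tubes, flag her record and transport upright at room temperature, with EDTA for the other indices. Invert only at collection and just before counting, because hours on a mixer clump platelets even in magnesium.
3. Use the optical channel throughout, since magnesium can read slightly low by impedance, and check a film each time.
4. If there are clumps, or a result within about 10% of either threshold would change dosing, redraw on site.

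Until the tubes arrive, or if they fail, count citrate immediately on site and multiply by 1.1. If that clumps, use capillary blood in ammonium oxalate under phase.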